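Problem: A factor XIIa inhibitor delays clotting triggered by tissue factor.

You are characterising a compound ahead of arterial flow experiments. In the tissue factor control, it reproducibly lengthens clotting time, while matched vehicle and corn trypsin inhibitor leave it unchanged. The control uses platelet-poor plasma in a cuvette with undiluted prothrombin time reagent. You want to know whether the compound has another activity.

Treat this as probable off-target activity. Selective XIIa blockade can reduce fibrin when whole blood flows briefly over modest amounts of immobilised tissue factor at arterial shear. Reports of that are mixed, so check it with corn trypsin inhibitor when you reach the chamber.

Your present assay, however, uses static plasma with excess tissue factor, which bypasses XIIa, as your unchanged reference confirms. The usual interpretation therefore holds. Run a concentration series, then screen the compound against thrombin, factor Xa and the tissue factor–VIIa complex.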